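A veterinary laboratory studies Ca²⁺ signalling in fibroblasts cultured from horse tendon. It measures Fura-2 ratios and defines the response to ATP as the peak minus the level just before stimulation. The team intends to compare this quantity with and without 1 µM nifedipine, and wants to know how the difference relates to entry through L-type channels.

Let R₀ be the untreated ratio and P the control peak, so the control response is A = P − R₀.

Nifedipine alone raises Ca²⁺ in some fibroblasts, although evidence is slight and may not extend to tendon. Call its baseline shift d and the treated peak P′. Then A′ = P′ − (R₀ + d), giving

A − A′ = (P − P′) + d.

Thus an unchanged peak produces apparent inhibition of d without any block. Moreover, P − P′ mixes block with altered stores and any added drug signal. Correcting for d therefore cannot isolate block, and even a transient that has ended may matter.

The difference is interpretable only if channels function and the drug is silent throughout. Establish the first condition with 50 mM KCl replacing equimolar NaCl, confirming responsiveness with ATP. For the second, measure R₀ over two minutes, then follow d(t) = R(t) − R₀ across all five to ten minutes of wash-in, against vehicle.

If d(t) rises, test an unrelated blocker instead. If it stays flat, inhibition of both KCl and ATP responses supports L-type entry.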